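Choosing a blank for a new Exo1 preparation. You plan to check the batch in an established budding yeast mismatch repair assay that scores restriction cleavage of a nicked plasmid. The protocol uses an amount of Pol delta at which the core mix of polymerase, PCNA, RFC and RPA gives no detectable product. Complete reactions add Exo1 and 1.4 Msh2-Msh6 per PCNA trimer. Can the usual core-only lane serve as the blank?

Yes. A core-only blank misleads when Pol delta makes product by strand displacement, since Msh2-Msh6 in slight excess over PCNA removes nearly all of that product. Subtracting the core then understates the nuclease, and a reaction lacking only nuclease is the first replacement to try. Your protocol has that protein ratio, but its polymerase level yields no core product, leaving nothing for Msh2-Msh6 to remove. Keep the established concentrations, subtract the core-only lane, and assess the new batch as usual.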